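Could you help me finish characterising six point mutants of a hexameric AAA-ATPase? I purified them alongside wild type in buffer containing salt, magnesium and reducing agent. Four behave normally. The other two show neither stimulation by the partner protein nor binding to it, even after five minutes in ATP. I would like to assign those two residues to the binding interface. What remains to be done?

Your purification buffer contained no nucleotide. Variants tolerate that differently, so a mutant can appear inactive or misleadingly normal, and a brief ATP incubation cannot be trusted to reset it. Your two assays share that history, so their agreement does not settle the matter.

Regrow all seven proteins, including the four normal mutants, and divide each harvest before lysis. Purify one half as before and the other with 1 mM ADP in every buffer through size exclusion, changing nothing else.

Record yields by Bradford assay, since ADP absorbs ultraviolet light, and bring all reactions to the same final ADP concentration. Measure specific activity alone and with saturating partner, reporting both rates and their ratio. Follow binding and dissociation with equal ATP in sample and running buffer. Judge each mutant against wild type purified the same way, and repeat with independent preparations.

Defects that persist in both conditions are more securely due to the mutation. Binding in either shows that the mutant can bind. Evidence for this effect comes from one enzyme, so begin with wild type and one nonbinder as a pilot.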